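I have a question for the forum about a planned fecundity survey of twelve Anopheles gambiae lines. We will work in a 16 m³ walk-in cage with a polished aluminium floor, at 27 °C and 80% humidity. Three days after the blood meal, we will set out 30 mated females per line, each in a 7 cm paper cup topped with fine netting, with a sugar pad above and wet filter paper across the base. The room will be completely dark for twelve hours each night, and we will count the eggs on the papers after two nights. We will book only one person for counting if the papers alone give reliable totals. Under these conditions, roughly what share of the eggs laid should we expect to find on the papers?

Your papers will give reliable totals unless eggs can land somewhere else or disappear before you count them.

The polished floor is the most conspicuous worry, because a shiny surface might resemble water and draw eggs from free-flying gravid females. Yours, though, are each confined under fine netting in a paper cup, so they cannot reach it, and the cup's base and walls screen it from view.

Darkness could matter because Anopheles gambiae can drop eggs in flight or from a perch as well as while standing on a wet surface. With a small dish in a large cage, that could scatter eggs off target. In your cups the paper covers the base, so falling eggs land on it anyway, and night is the normal laying time. A few may stick to the wall or slip under the paper's edge, but the overhead sugar pad is a poor competitor for a wet floor.

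Could laid eggs go missing? At 27 °C, the earliest may be close to hatching after two nights, but hatched shells remain countable. Drying should be slow at 80% humidity, and even collapsed eggs stay visible. The netting also prevents females from laying in one another's cups.

A blank paper could mean that a female has retained her eggs, which is common in individual confinement. That affects how many eggs are laid, but not the share of laid eggs on the paper, which is what you asked about.

You should expect nearly all of them on the papers, roughly 95% or more. That figure is a judgment from the cup's geometry, but I am confident that losses will be small. Go ahead with counting the papers alone and book the one person.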